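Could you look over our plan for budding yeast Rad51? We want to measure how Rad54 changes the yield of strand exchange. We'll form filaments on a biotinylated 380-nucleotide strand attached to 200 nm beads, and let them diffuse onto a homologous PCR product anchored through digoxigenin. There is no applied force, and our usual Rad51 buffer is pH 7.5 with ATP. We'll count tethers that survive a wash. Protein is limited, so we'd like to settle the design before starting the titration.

Your anchored PCR product is short and blunt at both ends. With E. coli RecA, that kind of target gives about a third as many stable tethers at pH 6.5 as one with single-stranded tails. This isn't established for Rad51, but a baseline near zero would waste your titration, so compare the ends first.

1. Keep your blunt target, and design a tailed version. Use a 5′-digoxigenin anchor complementary to your invading strand, with a shorter outgoing strand that leaves 35–40 anchor nucleotides unpaired at either end.
2. Produce each strand by PCR, phosphorylating the 5′ end of the primer for the strand you don't want. Digest 10 µg in 100 µL with 50 U lambda exonuclease at 37°C for 3–4 hours.
3. Gel-purify the single strands, anneal the anchor and outgoing strand, and gel-purify the hybrid. Load each target below 1 nM in separate BSA-blocked anti-digoxigenin chambers.
4. In your own buffer, score about 200 encounters on each target, both with and without Rad51. An encounter is any bead visit longer than 200 ms.
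5. After 15 minutes of recording, wash without protein or nucleotide. Calculate efficiency as surviving tethers divided by encounters.
6. Compare each survivor's Brownian motion with a full-duplex standard, and accept only matches as products. Counting every survivor could overstate exchange.

If capture without Rad51 is high, repurify the target. If neither target gives products above background, check that your filaments form, then try pH 6.5. If the blunt target gives enough products above background, keep it. If only the tailed one does, or you can't spare protein for the comparison, run the Rad54 titration with tails.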